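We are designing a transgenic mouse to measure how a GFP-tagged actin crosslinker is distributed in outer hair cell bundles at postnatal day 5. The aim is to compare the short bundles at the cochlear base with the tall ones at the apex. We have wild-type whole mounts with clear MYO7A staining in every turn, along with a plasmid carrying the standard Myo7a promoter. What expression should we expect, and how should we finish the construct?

Replace the Myo7a promoter with CAG followed by a loxP-flanked stop cassette, the tagged coding sequence and polyA, and cross the line to Atoh1-Cre.

To see why, let C be a cell's canonical MYO7A and S its other isoforms. The antibody signal is proportional to C + S. The standard promoter covers only the canonical start, so its output roughly follows C. Therefore:

Expected transgene signal ∝ antibody signal × C/(C + S).

The canonical share is large in inner hair cells, about half in apical outer hair cells and near zero in basal ones. However bright the basal staining is, multiplying it by that share predicts almost no GFP. Extra founders, introns or insulators are unlikely to help, because the gradient belongs to the native isoform.

After Cre removes the stop, CAG sets expression and the share drops out of the formula. An early driver matters, since Myo15-Cre begins only around day 4.

This replacement rests on general practice, so verify it at day 5. Using fixed imaging settings, record the positive fraction and GFP/MYO6 intensity for inner and outer hair cells separately in each turn.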